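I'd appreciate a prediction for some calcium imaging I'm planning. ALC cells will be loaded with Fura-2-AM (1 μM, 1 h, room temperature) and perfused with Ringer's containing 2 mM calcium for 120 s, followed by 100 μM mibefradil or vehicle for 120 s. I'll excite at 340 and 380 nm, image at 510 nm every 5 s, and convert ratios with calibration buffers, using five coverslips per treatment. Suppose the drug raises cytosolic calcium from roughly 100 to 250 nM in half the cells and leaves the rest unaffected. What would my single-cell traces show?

The drug solution differs from both your vehicle and your calibration buffers in containing mibefradil, so any fluorescence from it would not cancel. To mimic your response, it would have to add a sizeable fraction of the cellular Fura-2 signal, preferentially at 340 nm. However, its benzimidazole and fluorophenyl groups absorb mainly below about 300 nm, so this is unlikely even at 100 μM. Bath fluorescence would also appear in cell-free regions and across all cells.

Fura-2 also behaves somewhat differently in cytoplasm than in buffer. That could shift your absolute concentrations by perhaps tens of percent, but it would not erase a 2.5-fold rise. With a dissociation constant near 225 nM, the dye goes from roughly 30% to 53% bound, well within its responsive range.

You should therefore see two groups of traces. All will sit near 100 nM for the first 120 s. After the perfusion delay, about half will show rising 340 nm fluorescence, falling 380 nm fluorescence and a ratio corresponding to roughly 250 nM. The rest will stay flat, like vehicle. Your 24 treatment frames should show whether the rise persists or fades. Plot cells individually, because the average, about 175 nM, would describe neither group.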